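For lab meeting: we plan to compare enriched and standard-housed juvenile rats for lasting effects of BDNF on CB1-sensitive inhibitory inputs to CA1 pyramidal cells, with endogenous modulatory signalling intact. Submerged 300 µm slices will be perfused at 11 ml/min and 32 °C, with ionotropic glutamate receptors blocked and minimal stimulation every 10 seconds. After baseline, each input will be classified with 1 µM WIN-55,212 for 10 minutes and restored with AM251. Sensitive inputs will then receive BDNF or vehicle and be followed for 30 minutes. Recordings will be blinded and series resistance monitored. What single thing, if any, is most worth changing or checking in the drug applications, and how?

Your perfusion and temperature should give good oxygenation and rapid solution exchange. BDNF can stick to tubing and penetrates tissue slowly, but that mainly affects the size and onset of a response, and it applies equally to both housing groups. Rundown and changes in access are covered by the vehicle group and series resistance monitoring.

The harder issue is the state of the synapse when BDNF arrives. WIN followed by AM251 works well as a test at the end of a recording, when nothing further is needed from the receptor. Here it comes first. Both compounds are very lipophilic and wash out of slices poorly, and faster perfusion does little to clear drug that has partitioned into membranes. The IPSC recovers because AM251 occupies CB1 receptors, so a restored amplitude does not mean a restored synapse. As an inverse agonist, AM251 also removes tonic CB1 activity, which could itself differ with housing.

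That matters because BDNF acting at postsynaptic TrkB can mobilise endocannabinoids and suppress GABA release through CB1. You would be testing BDNF with one of its likely routes of action blocked, contrary to your aim of keeping endogenous signalling intact. Vehicle controls would carry the same block, so they could not reveal the missing effect. Simply moving WIN to the end is also imperfect, since lasting BDNF-induced depression could occlude its effect and cause the most responsive inputs to be misclassified.

As written, the experiment runs a serious risk of hiding a real BDNF effect or housing difference, so take WIN and AM251 out of the period before BDNF. Classify inputs instead by depolarisation-induced suppression of inhibition, which reverses within about a minute or two, averaging several trials because minimal responses are noisy. Then re-establish a stable baseline and apply BDNF or vehicle. Keep calcium buffering in the pipette low enough to permit endocannabinoid release, and confirm in separate slices that AM251 abolishes the suppression.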